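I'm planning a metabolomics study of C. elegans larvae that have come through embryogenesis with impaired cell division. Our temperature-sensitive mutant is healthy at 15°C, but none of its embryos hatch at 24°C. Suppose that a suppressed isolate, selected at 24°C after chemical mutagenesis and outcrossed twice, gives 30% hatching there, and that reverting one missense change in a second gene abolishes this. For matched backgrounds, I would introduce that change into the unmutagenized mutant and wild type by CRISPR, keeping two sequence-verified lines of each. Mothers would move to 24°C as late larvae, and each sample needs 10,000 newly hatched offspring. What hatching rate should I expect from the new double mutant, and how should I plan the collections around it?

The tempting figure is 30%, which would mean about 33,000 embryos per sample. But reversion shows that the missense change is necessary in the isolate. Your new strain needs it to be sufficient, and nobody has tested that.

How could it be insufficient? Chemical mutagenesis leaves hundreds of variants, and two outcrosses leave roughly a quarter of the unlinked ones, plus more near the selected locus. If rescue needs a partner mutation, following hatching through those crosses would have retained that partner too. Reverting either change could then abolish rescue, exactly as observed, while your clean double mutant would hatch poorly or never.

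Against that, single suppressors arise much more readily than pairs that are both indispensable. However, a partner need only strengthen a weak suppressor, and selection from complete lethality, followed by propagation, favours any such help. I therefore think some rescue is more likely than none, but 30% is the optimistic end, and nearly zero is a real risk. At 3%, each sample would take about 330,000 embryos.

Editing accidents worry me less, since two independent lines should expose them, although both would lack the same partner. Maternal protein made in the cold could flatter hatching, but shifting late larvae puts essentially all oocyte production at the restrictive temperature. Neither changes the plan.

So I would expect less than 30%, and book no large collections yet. If the change is a weak suppressor that has lost its help, what would a count at 24°C tell you? It could read zero whether the embryos were far from surviving or only just short. Those possibilities can be separated, because the original defect eases as the temperature falls. Slight cooling could supply the margin that a partner provided, letting the double mutant hatch while its parent still mostly fails. Your study needs impaired division, and nothing ties that to exactly 24°C.

I would therefore make the lines and score several hundred embryos from each at 24, 23.5 and 23°C, alongside the unsuppressed parent and the isolate. Keep the shift and maternal age constant, and read the temperature at the plates. A small gain in function may buy only a small temperature interval, which is the reason for half-degree steps. Its position is unknown, so keep stepping down if neither the doubles nor the parent hatch.

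Harvest at the highest temperature giving workable rescue in both lines, well above the parent, once imaging shows that their embryos still divide abnormally. My expectation is that this will lie a little below 24°C. Divide 10,000 by the hatching fraction there, allow for recovery losses, and take live larvae from a short window, treating wild type and the suppressor-only lines identically.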